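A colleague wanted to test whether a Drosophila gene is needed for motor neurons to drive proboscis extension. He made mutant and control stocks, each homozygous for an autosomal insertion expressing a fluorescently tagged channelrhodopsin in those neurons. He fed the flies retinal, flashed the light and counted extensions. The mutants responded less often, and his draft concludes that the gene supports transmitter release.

**Review:** First rule out neurons damaged by the insertion. In worms, two copies of the channelrhodopsin transgene wzIs30 sometimes disrupt HSN development. Sharing a transgene does not control for such harm when the mutant is more vulnerable. This fly insertion may be harmless, so compare neuronal morphology and baseline behavior at one and two copies in both backgrounds. If two copies cause trouble, cross homozygous males to otherwise identical nontransgenic virgins, confirm that the heterozygous offspring respond, and repeat the comparison. Claiming a release defect requires, at minimum, normal anatomy in the flies tested.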